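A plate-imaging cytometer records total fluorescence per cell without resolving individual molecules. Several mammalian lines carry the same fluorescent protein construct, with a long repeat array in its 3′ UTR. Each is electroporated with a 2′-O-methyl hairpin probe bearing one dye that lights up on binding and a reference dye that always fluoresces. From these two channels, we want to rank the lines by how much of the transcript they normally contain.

After autofluorescence subtraction, unbound probe contributes reference × R to the reporter channel, where R is its reporter-to-reference ratio under matching settings. The binding signal is therefore S = reporter − (reference × R).

At dose c, S is roughly proportional to N × g(c) × d(c). Here N is normal transcript abundance, d is the fraction detected, and g is the fold change caused by the probe itself. Detection tends to plateau near 0.4-0.8 µM, but from about 1.6 µM, g can exceed one within a day in some lines. Even a shared dose can thus distort the ranking. These boundaries are provisional, so measure both factors in each line across 0.05-5 µM.

Single-molecule FISH counts approximately N × g. On a microscope at 5 hours, matched/FISH spots therefore tracks d, while g cancels. Good agreement says nothing about g.

Obtain g by dividing quantitative RT-PCR levels by those of probe-free electroporated cells, at readout and 24 hours, and check protein likewise. Choose the smallest c with d on its plateau and g near one. Read plates 0.5-5 hours after loading, checking the semiquantitative S against spot counts.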